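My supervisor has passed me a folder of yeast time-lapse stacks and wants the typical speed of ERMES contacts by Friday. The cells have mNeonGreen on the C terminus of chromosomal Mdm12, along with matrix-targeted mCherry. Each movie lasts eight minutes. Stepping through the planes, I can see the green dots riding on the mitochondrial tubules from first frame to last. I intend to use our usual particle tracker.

Could I be following something other than contacts? That would be a concern with C-terminally tagged Mmm1, which leaves about a fourth of cells with dots separate from mitochondria and from other ERMES subunits. These cells report Mdm12, however, and the red channel shows that the dots stay with mitochondria throughout. I have no reason to build another strain.

I will run the tracker as planned, divide each path length by its elapsed time, and summarize the speeds by cell. I can report the result as the movement of ERMES contacts.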